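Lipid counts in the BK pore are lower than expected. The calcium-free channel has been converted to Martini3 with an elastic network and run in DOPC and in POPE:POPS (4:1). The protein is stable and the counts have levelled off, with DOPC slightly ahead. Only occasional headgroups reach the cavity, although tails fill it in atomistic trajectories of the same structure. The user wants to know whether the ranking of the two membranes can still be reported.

Water in the cavity can decide both how much lipid enters and whether membranes differ at all. Atomistic calcium-free BK usually narrows and dries, whereas the Martini3 pore can remain wet for tens of microseconds, possibly because the network prevents rearrangement. Your ranking may hold only for that wet state. Test it as follows.

1. Prepare a wet and a dry system for every membrane, with all other settings matched. This pairing matters most.

2. In the dry systems, delete the cavity water. Apply V = ½k(R − r)² for r < R, and zero elsewhere, to water beads only. Here r is the distance from the centre of a ring of pore-lining backbone beads.

3. In GROMACS, enter this as a spherical flat-bottomed position restraint with a negative radius, giving every water that centre as its reference coordinates. Begin with R = 1.1 nm, and tune R and k briefly until the cavity alone stays empty of water.

4. Restrain the backbone at about 1 kJ/mol/nm² in both conditions and check alignment, because the sphere does not move with the protein.

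5. Run tens of microseconds per condition, preferably taking error bars from independently built replicas.

6. Count water, headgroup beads, tail beads and distinct lipids in a cylinder of 1 nm radius reaching 2 nm from the innermost filter residue toward the cytoplasm.

7. Multiply beads by about four to compare with atomistic waters or heavy atoms. Block by tails involves roughly twenty heavy atoms or more, so a few wet headgroups do not demonstrate it.

8. Report the ranking for each condition, even if drying erases it. Provisionally treat wet as intermediate and dry as fully closed. Run pure POPE before invoking charge.

This advice rests on sparse sampling of one channel and one network, so let your own water counts guide you. Imposed drying reveals neither how often dewetting happens nor how the protein rearranges.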